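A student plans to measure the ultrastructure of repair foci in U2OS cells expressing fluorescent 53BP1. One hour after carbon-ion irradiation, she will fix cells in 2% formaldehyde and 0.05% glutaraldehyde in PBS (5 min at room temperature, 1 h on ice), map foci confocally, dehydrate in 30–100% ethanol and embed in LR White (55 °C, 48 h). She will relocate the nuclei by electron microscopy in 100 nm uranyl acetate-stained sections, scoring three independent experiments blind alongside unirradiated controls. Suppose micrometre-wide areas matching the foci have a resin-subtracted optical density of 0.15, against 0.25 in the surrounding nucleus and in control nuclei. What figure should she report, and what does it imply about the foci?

The resin background has already been subtracted, so the densities can be compared directly: 0.15/0.25 = 0.60.

Could the preparation have created the pale areas? Light fixation, ethanol and LR White do extract some material and cause shrinkage, but foci and surrounding nucleus undergo the same treatment and lie in the same section, so general losses largely cancel in the ratio. Processing would have to clear micrometre-wide patches from already cross-linked nuclei, precisely where 53BP1 was mapped before dehydration, while leaving the remainder identical to controls. That is unlikely, and even such selective loss would require the foci to differ from their surroundings beforehand.

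Uranyl acetate binds DNA, RNA and protein, so the measurement describes stainable material as a whole and does not single out chromatin. She should report that staining density at the foci is 40% lower than in the surrounding nucleus and controls, giving the variation across the three experiments. The foci are structurally distinct domains containing less uranyl-binding material per unit volume.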